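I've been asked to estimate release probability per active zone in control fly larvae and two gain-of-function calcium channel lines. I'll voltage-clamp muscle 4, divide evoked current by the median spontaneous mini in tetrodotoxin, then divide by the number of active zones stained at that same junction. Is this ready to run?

Variation in junction size would be most people's objection, but I'm counting zones at the very junction I record.

The weaker link is equating one observed event with one unit. Anything unresolved gets tallied once, however much it contains. Clustering neural responses tends to undercount the variables they encode, probably partly because neighbouring clusters merge.

Here the merged things would be vesicles. An oversized mini gives too few per stimulus, so mutant active zones would look less effective than they are. Tetrodotoxin removes the giant events, as calcium-free saline would, but such mutants' minis stay inflated, probably through multivesicular release. Medians stay high too.

I'll change the divisor. Without tetrodotoxin, I'll start near 0.14 mM calcium and titrate all three genotypes separately to about 80% failures, keeping the stimulus well above threshold. From about 100 successes each, I'll take the first amplitude peak above the failures as quantal size, and use that to count vesicles at working calcium.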